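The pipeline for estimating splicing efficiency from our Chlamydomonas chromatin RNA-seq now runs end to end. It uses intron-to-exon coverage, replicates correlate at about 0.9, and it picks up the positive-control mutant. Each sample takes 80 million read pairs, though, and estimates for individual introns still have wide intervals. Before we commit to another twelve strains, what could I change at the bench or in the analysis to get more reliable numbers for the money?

I'd switch to targeted sequencing of the introns you care about and spend the savings on three or four biological replicates per strain. Precision depends on informative reads per intron, and an overall correlation of 0.9 can hide many poorly measured ones.

First, downsample your existing data to 20, 40 and 60 million pairs. If intervals keep shrinking roughly with the square root of depth, targeting will help. If they plateau, you need more replicates or more complex libraries. Check the rRNA, chloroplast and duplicate fractions too. Chlamydomonas-specific depletion could recover many wasted reads, while high duplication calls for more input, fewer cycles and UMIs.

For hundreds of introns, use pooled RT primers just downstream of them, as in MPE-seq. For thousands, consider capture with exonic probes that bind both forms equally. Pilot wild type and your mutant at 5 to 10 million pairs, using a polymerase suited to GC-rich templates.

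In the analysis, fit spliced and unspliced junction counts with a beta-binomial model, sharing dispersion information across introns. Junction counts also exclude any excised introns left on chromatin, which intron-to-exon coverage would score as unspliced. Require around 20 informative reads per sample, remembering that even 100 gives about ten percentage points either way at 50% splicing.

If you need genome-wide discovery, screen all twelve at 20 million pairs, pool introns by gene or class, and sequence the interesting strains more deeply. Include wild type in every batch.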